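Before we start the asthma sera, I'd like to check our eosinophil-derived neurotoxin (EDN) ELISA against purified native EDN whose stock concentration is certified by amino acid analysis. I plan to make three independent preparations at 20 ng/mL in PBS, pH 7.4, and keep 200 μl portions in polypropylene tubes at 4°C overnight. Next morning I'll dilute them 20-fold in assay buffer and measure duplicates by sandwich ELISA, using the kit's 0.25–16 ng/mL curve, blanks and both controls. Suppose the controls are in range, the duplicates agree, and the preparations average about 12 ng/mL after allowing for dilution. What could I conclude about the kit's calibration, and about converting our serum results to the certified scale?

Your certificate describes the stock, so we need to follow the EDN from there to the well. At 20 ng/mL, each 200 μl portion holds only 4 ng, with no other protein present. EDN is strongly cationic and can adsorb to tips and tube walls, first during dilution and then overnight. Reading 12 ng/mL requires losing just 1.6 ng onto roughly one or two square centimetres of plastic, which can hold many times that amount. A loss of this size is quite plausible. Degradation is much less likely for such a stable ribonuclease at 4°C.

Next morning, you pipette the liquid and leave any adsorbed EDN behind. Assay buffer may protect what you transfer, but cannot recover what stayed in the tube. The expected 1 ng/mL becomes 0.6, which is within the curve, and the kit could be reporting it perfectly. Independent preparations would share the loss, while the kit controls never go through that step, so their agreement doesn't settle anything.

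Could adsorption also make your serum results depend on the brand of tube? That is unlikely to matter. Serum contains roughly 70 mg/mL of protein competing for the surface, so it should lose very little EDN. This also means a correction derived from plain PBS would not carry over to serum.

You could conclude only that this procedure gives 60% apparent recovery. Adsorption is the likeliest explanation, although a calibration difference remains possible. Don't multiply the serum results by 1.67, as that could inflate correct values by two thirds. Repeat the check by diluting the concentrated stock directly into assay buffer containing carrier, such as 0.1–1% BSA, using low-binding tubes, and run your overnight PBS preparation alongside. Recovery near 100% with carrier would support the kit's calibration. If a consistent shortfall persists across several concentrations, and serum spikes and dilution series agree with it, you would have grounds for a conversion factor.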